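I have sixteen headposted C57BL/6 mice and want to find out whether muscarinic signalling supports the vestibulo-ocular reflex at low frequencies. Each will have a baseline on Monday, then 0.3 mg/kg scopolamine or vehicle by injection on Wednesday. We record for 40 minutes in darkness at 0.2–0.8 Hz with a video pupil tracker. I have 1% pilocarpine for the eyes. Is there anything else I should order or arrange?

Order brimonidine 0.2%/timolol 0.5% eye drops, sold as Combigan, and use them alongside pilocarpine in all sixteen mice on both days. Your injection will block the very receptors pilocarpine uses to shrink the pupil, so increasing its concentration is a poor fix. Brimonidine works on the other side of the balance, cutting noradrenaline release to the dilator. Including Monday and the vehicle group keeps any effect of the drops separate from scopolamine's.

Arrange a pilot too, since the advantage is anecdotal and these amounts are only a first guess. Inject scopolamine and immediately put 1–2 μL of Combigan on the recorded eye. Follow with the same volume of pilocarpine five minutes afterwards, wicking off both excesses. Allow about 15 minutes, then see whether tracking lasts your full 40 minutes in darkness. Keep the minimum dose that does.

In vehicle mice, check gain, alertness and temperature against pilocarpine alone, because brimonidine can sedate. In the main experiment, match recording times and correct calibration for pupil diameter. Well-tracked gains near half of normal are plausible under scopolamine.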